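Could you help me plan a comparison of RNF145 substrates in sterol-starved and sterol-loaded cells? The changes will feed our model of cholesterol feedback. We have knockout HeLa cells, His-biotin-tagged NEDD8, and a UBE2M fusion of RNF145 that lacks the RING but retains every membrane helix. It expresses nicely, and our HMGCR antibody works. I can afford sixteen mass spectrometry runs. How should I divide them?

These intensities arise when UBE2M is loaded by its E1 and passes NEDD8 to a protein held nearby. A fusion with native membrane architecture can express nicely yet transfer almost nothing, leaving you to model differences in background. I would commit the runs only after a pilot.

First, add two RING-free fusions, one carrying the smallest plausible cytosolic binding region and one extending into the adjacent region. Losing the helices does not necessarily mean losing membrane substrates.

Next, express all three with tagged NEDD8 in your knockout, using unfused RNF145 as the baseline. Check fusion levels, total conjugates and HMGCR modification under conditions where RNF145 engages it. Require both kinds of activity, whichever construct looks most natural.

Then give the best performer four replicates per sterol condition, with eight matching baseline runs, purifying on nickel followed by streptavidin. Confirm key candidates with intact RNF145 before modeling them.

Support for short fusions comes only from AMFR. RNF145 may recognize substrates inside the bilayer, which makes the HMGCR check especially informative.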